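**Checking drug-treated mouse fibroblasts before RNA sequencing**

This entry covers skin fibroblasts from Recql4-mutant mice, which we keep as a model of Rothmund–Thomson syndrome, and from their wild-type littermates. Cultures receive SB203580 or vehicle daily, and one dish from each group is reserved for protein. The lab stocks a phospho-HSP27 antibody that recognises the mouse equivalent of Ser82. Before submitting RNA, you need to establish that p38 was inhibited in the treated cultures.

1. Order a total MK2 antibody for this check. Human Rothmund–Thomson fibroblasts can hold their phospho-HSP27 level with p38 blocked, although normal cells lose signal. That evidence is slight and may not extend to mice, but examining p38's direct substrate avoids depending on the answer.
2. Collect vehicle and drug dishes of both genotypes while they are young and dividing, because senescence alters p38 activation.
3. Resolve the region around 45–50 kDa fully, because activated MK2 runs only slightly above the inactive form.
4. Identify the shifted band with an anisomycin control (30 μM, 45 minutes) and phosphatase treatment, since an isoform can also produce a second band.
5. Submit RNA when the activated upper band is present with vehicle and absent with drug, while the lower band remains. This shows that p38 has stopped activating MK2. A vehicle lane without the shift is uninformative, and a shift that survives treatment means the drug and dosing need checking.
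6. Trust phospho-HSP27 only where it follows MK2 in that strain on your schedule. Never increase the dose just to erase it, because another kinase may be responsible.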